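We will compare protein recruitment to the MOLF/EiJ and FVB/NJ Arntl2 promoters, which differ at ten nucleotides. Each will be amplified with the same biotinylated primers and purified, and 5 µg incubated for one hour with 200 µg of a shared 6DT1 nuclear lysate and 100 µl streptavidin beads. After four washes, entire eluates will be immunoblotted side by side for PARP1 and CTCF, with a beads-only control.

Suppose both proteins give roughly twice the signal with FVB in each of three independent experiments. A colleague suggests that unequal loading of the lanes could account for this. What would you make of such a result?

Let's start with what could make the lanes unequal. We use the same lysate, DNA mass and bead volume, and we load the entire eluate, so the amount of protein recovered is itself our measurement. To explain the result by handling, we would have to lose about half the MOLF material, relative to FVB, three times running. Washing and pipetting might give differences of roughly 10 to 20%, with no reason to favour one allele.

Could we consistently capture less MOLF DNA? If we assume a fragment of roughly 1 kb, 5 µg is about 8 pmol. Typical streptavidin beads at this volume hold several micrograms or more, so we may be near capacity, but both fragments have the same biotinylated primers and essentially the same length. Ten nucleotide differences should not alter capture. A preparation with substantial leftover primer could, especially if reused, but purification makes a twofold difference unlikely.

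We should also consider that PARP1 binds DNA ends. We have roughly 8 pmol of free ends against perhaps a few picomoles of PARP1, and probably less CTCF, so end binding could contribute considerably, and our beads-only control would not reveal it. However, both baits have identical ends. That shared background, like any depletion of protein from the lysate, would tend to shrink an allelic difference.

We should therefore read the result as roughly twofold greater recovery of PARP1 and CTCF on the FVB promoter in vitro, provided the blots are unsaturated and the beads-only lane is clean. Unequal loading is an unlikely explanation, and measuring bead-bound DNA would answer our colleague directly. We cannot yet say that each protein binds the variant sites directly, since one could recruit the other, or that occupancy differs in cells, which would call for allele-specific ChIP.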